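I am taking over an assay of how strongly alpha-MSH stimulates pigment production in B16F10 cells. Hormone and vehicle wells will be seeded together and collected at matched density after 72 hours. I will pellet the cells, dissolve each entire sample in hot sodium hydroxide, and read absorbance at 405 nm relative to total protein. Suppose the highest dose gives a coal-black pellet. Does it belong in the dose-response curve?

I should keep that pellet and measure it, because pigment is my readout. Black pellets are a concern when cells are headed for mice: in at least one B16F10 stock, they give smaller intradermal tumors by day 12 than pale ones. My samples all end up dissolved, so tumor formation is irrelevant. Dense cultures also darken, but my vehicle wells are matched for density, which lets me attribute the extra pigment to the hormone. I will run the assay as written and include the black sample in the curve.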